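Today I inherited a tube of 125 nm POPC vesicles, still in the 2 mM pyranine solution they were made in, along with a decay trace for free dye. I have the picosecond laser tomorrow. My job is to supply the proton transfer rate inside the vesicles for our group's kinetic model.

Geometry tempts me to write down 9 ns⁻¹, since little lumenal water touches the wall. But that assumes evenly spread dye, and inner-leaflet lipid considerably outnumbers it. I should anticipate about half that rate, probably from membrane association.

I'll gel-filter right before measuring, or outside dye will bury the difference. Then I'll fit the initial decay by reconvolution, letting the rate move from 5 ns⁻¹. That figure is tentative, so I'll rerun free dye in matching buffer. If our model needs a surface rate, I'll need a tethered probe.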